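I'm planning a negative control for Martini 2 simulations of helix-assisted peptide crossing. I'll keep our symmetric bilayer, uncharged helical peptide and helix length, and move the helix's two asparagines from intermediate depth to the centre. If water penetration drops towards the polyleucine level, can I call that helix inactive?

You would be inferring inactivity from a single indirect sign, and signs can fail for reasons of their own. In the late chick tailbud, the standard marker gene for retinoic acid stains weakly despite active signalling, possibly because it needs different receptors. Another target gene reveals the activity.

Water is your standard marker, and it reports only disturbances that become hydrated. Your control might actually outperform the original.

Central polar residues can assist crossing by depleting lipid tails without admitting water, so hydration misleads across depths. Also count tail beads within 0.5 nm of the midplane and 2.0 nm laterally of each helix. A deficit against polyleucine beyond replica error is a warning, even at a few percent. Not every lab finds this effect, so calculate the crossing barrier before calling your control inactive.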